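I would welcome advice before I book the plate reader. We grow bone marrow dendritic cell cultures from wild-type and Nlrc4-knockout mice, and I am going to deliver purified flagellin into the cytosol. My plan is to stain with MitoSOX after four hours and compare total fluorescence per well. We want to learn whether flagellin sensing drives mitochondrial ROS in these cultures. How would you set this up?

Build the experiment around keeping the wild-type cells in the well. Flagellin can send them into pyroptosis while sparing the knockouts, and if half are lost, twice the ROS per cell will look like no difference.

Split each genotype into mock and flagellin wells, and run each with and without 5 mM glycine. Glycine stops the final rupture while gasdermin D pores keep acting, so the process you care about continues. Start it an hour before delivery and include it through staining, washing and reading.

Before staining, assay supernatant lactate dehydrogenase and calculate percent release as 100 × (sample − mock)/(fully lysed − mock). Protected wild-type wells should come down to about the knockout value. If they do not, use less flagellin or stop sooner. Do not skip this, because support for the approach is slim and comes from macrophages. Count cells too, since glycine cannot prevent detachment.

Normalize blank-subtracted MitoSOX readings to matching mock wells and test the genotype-by-glycine interaction across independent cultures. If wild type pulls ahead under glycine, lysis was probably masking NLRC4-dependent ROS.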